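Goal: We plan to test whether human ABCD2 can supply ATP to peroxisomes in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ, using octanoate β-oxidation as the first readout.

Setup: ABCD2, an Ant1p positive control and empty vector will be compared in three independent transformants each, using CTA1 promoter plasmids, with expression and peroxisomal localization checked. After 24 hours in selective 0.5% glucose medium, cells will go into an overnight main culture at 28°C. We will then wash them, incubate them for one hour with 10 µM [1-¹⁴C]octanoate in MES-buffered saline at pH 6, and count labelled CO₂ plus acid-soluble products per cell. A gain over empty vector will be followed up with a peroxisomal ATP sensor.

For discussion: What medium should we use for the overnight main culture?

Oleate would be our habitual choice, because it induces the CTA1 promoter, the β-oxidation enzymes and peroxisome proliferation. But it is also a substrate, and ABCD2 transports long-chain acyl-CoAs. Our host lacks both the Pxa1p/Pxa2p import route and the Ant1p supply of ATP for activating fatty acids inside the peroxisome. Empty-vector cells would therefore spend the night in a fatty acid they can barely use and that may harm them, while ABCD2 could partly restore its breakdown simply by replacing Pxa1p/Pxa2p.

What would that traffic do to the activity we want to measure? If ABCD2 carries ATP as well as oleoyl-CoA, the two may compete for the same transporter. Cells grown on oleate would be loaded with the competitor, and washing would not remove what is already inside them. We would risk seeing no gain and rejecting a real ATP supply route. Ant1p is a dedicated nucleotide carrier, so our positive control could work perfectly while ABCD2 was masked.

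We therefore need a carbon source that relieves glucose repression without supplying fatty acid. Ethanol does that, and it also spares the strains any unequal lipid stress. Expression will be lower than with full induction, but a radiolabel assay should tolerate that.

We should grow the main culture in selective medium with 2% ethanol, buffered to pH 6, leaving out both oleate and Tween 80, which is an oleate ester. Our planned expression and localization checks should be done on cells from this medium.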